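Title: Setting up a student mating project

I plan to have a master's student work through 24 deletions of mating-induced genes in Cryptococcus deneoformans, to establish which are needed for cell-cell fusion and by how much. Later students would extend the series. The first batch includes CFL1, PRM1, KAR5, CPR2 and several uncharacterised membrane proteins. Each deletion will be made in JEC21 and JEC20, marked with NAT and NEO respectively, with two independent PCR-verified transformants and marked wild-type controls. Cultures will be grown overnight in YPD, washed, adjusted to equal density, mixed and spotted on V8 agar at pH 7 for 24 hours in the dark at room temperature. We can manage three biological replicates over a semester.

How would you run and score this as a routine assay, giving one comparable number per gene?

The markers suggest a simple readout: scrape each spot, plate on nourseothricin plus G418, and divide doubly resistant colonies by total colonies on YPD. Normalising to wild type removes variation in V8 batches and room temperature. It removes recovery losses, however, only if mutant and wild-type fusion products are equally likely to become colonies.

That is doubtful for this gene set. A fused cell must survive, retain both markers and proliferate, either as a dikaryon or as a diploid. KAR5 is associated with nuclear fusion, so its deletion could alter colony recovery even when cells fuse normally. Dikaryotic growth may mask this, but the same uncertainty applies to the uncharacterised proteins. A low count could therefore mimic the true membrane fusion defect expected for PRM1, and independent transformants would faithfully reproduce the error.

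CFL1 raises a separate problem because it encodes an adhesin. If wild-type spots remain clumped while mutant spots disperse, colonies represent different numbers of cells in each, biasing the ratio. Other risks are smaller. Marked controls cover marker effects, deleting the gene in both partners prevents compensation by a wild-type mate, and 24 hours is too early for appreciable spore production. V8 at pH 7 suits this species.

The recommended routine is to cross mutant with mutant, harvest whole spots at 24 hours, and plate dilutions on YPD with and without both drugs at room temperature. Score each gene as the geometric mean of its doubly resistant fraction relative to same-day wild type, keeping transformants identifiable and reporting zeros as detection limits. Two precautions are warranted. First, check microscopically that suspensions are comparably dispersed before plating. Second, for KAR5 and any apparent hit, count cytoplasmic mixing between differently labelled parents by microscopy before calling the score a fusion defect. The plate score should rank recoverable fusion products fairly reliably, but without that confirmation there is a real risk of assigning later defects to cell fusion.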